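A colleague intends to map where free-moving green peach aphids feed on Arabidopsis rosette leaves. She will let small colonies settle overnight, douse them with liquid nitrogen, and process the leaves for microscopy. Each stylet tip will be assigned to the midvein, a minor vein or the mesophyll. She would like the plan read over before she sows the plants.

The step I would change is dousing the colonies, because any stylets that leave with an aphid disappear from the map. Wired aphids on melon are reported to leave their stylets in place more often when nitrogen is poured on the other side of the leaf. Even then, half or more of attempts are said to fail. Her aphids are untethered and her plant is different, so this is grounds for a pilot, and she will need her own estimate of yield.

She should support about ten leaves with the colony hanging below and pour on top, alternating these with about ten poured directly on the insects. Nitrogen preparation, volume and pouring height should match, and colonies should be similar in size. Every leaf, including any left bare, goes under powdered dry ice and then through freeze-substitution in 95% ethanol. She can then count leaves with embedded stylets and judge the tissue, expecting to see only a big difference.

I recommend sowing for at least triple the leaves she needs, and pouring on the side away from the colony unless the pilot plainly favours her original plan.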